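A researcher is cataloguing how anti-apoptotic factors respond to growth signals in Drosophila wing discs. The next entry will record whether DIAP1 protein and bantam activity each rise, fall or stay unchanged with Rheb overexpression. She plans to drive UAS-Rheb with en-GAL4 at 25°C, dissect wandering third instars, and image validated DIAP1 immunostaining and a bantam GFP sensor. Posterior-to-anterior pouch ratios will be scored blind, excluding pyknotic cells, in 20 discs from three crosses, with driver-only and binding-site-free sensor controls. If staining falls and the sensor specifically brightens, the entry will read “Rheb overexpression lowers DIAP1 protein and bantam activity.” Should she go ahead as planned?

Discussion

The proposed entry makes a descriptive claim about two readouts, so the task is to see whether either could move in the stated direction without the underlying quantity changing. Start with the sign of the sensor. Because bantam represses the GFP transcript through its binding sites, brighter GFP means less bantam activity. The researcher has this the right way round.

Next, Rheb activates TORC1, which promotes protein synthesis and could brighten a GFP reporter regardless of any microRNA. The sensor lacking binding sites is exposed to the same changes in transcription, translation and protein turnover. Since the entry requires specific brightening, a general increase in GFP would not be mistaken for reduced bantam activity.

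Rheb also enlarges cells, which could alter intensity by changing nuclear spacing and tissue thickness. For GFP, the control sensor shares that geometry. For DIAP1, mean staining reports local concentration rather than molecules per cell, which is the ordinary meaning of a protein level in an imaged disc and a relevant quantity for caspase inhibition. Dying cells could give a more misleading fall, because they degrade DIAP1, but pyknotic cells are excluded. Any reduction among the remaining cells is still a consequence of Rheb overexpression, and the entry does not claim a direct mechanism or the involvement of Yorkie.

Finally, consider the anterior compartment as a reference. The two halves may differ naturally, and the driver could have effects of its own, but driver-only discs measure both. Overgrowing tissue can influence its neighbours, although a rise in DIAP1 and bantam across the whole anterior pouch, with no response in the cells expressing Rheb, is a much less plausible explanation. Internal ratios also cancel most variation in staining and larval age, while blind scoring across three crosses supports reproducibility.

She should go ahead as planned. If the stated pattern appears, the wording is justified with good confidence, because it claims only what these controlled measurements show.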